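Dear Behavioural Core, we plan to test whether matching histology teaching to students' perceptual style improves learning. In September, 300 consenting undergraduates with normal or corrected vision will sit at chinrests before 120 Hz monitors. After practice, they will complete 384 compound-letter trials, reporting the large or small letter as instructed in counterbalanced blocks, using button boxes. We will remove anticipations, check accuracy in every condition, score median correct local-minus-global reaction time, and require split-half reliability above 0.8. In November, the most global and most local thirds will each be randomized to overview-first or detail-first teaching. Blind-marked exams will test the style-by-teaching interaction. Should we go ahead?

Your measurement conditions deal with most of the usual problems in compound-letter testing. Chinrests hold visual angle steady, counterbalancing limits order effects, and accuracy checks should expose trading accuracy for speed. Subtracting two correlated reaction times often leaves a noisy score, but your split-half requirement would catch that, provided it applies to the difference itself. Randomizing within each extreme third also protects the teaching comparison from differences in ability.

The harder question is whether September's score still describes a student in November. Sorting people once and treating them later works for durable attributes, such as vocabulary. The compound-letter task was built to demonstrate an average perceptual effect within a sitting, which does not require individuals to keep their rank over months. Local or global advantage can shift with mood, fatigue, recent attentional demands and the strategy adopted that day, such as where a student fixates. Block order can also shift an individual's score even when it balances across the group.

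These influences are shared by both halves of one session, so they can produce reliability above 0.8 without a lasting style. Selecting the outer thirds would then partly select temporary states, and the groups would drift together before teaching began. An absent interaction could mean either that matching does not help or that the students were no longer matched. Randomization cannot separate those explanations.

I would make one change before committing to the teaching trial: repeat the task six to eight weeks after the first session, ahead of randomization, and make continuation depend on stability of the difference score. A retest correlation of roughly 0.7, with most selected students staying in their third, is a reasonable criterion to set beforehand. If it passes, proceed using the average of both sessions. I am confident that the present check cannot establish stability, though less sure how much your students will drift.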